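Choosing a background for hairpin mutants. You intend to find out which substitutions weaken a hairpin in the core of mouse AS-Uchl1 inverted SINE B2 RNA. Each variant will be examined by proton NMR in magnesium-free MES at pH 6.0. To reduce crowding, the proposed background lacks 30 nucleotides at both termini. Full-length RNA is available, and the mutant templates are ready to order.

Hold the order. Without magnesium, that deletion already disrupts this RNA's native core pairing, so every mutant would be judged against a misfolded control.

Shorten the 3′ end further, which brings the native pattern back. Locate the boundary by overlaying each unmutated candidate's imino spectrum, a readout of paired bases, on the full-length spectrum in identical conditions. Require the core peaks and no additions. Move the ends independently and approach the limit in single steps: one 3′ nucleotide past the restored core gives non-native signals, and two nearly abolish a distant hairpin's signals. Verify the choice against the parent with 2D imino NOESY.

*"Can I trust a match for our later work with magnesium, and what if I can't get one?"*

A match supports native pairing in the tested buffer, without proving tertiary structure or activity. Whether those boundaries hold in magnesium is unsettled, so repeat the overlay there. For a stubborn mismatch, check for dimers on a native gel. Skip annealing, which leaves this RNA's spectra unchanged. If no short candidate passes, build your mutants in a longer one that does.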